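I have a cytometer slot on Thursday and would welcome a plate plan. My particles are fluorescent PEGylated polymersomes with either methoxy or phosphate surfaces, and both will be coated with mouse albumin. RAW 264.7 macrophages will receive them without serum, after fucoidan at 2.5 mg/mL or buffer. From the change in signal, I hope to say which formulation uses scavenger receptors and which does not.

Your plate needs eight conditions: each surface, coated and uncoated, with fucoidan and with buffer. The uncoated wells matter most, because this dose makes serum-free RAW 264.7 cells take up more uncoated polymersomes of either chemistry. A coated signal that fails to drop therefore cannot show that a receptor is unused.

Wash the cells, pretreat for 30 minutes, and give particles for 2 hours, both at 37 °C. Include particle-free wells and subtract their median fluorescence. Reserve cells for viability and surface SR-A1 staining.

Look at each surface's uncoated pair first. Where it rises, a coated decrease supports a fucoidan-sensitive route that depends on the albumin, while a flat or higher coated signal settles nothing. Where it is unchanged, read the coated pair normally. Where it falls, albumin alone cannot explain the inhibition.

Expect only a downward trend for coated methoxy particles and an upward trend for coated phosphate ones. Run all eight conditions on Thursday, and report such trends as unresolved, without calling either formulation receptor-independent.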